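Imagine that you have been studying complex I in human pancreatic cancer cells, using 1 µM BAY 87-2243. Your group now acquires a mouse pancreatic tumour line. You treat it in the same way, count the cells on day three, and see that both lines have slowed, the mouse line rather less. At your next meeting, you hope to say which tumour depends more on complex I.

Before you can say that, you need equal blockade, and equal concentrations don't guarantee it. With this compound, allow for a mouse line needing something like twenty times more. With EVP 4593, the adjustment may be only about double. We have too few lines to blame species alone, so there is no conversion factor to memorize.

But the cells slowed down, you say. Yes, and they can do that with most of their respiration intact.

So measure oxygen consumption in each line, taking the mouse series to 20 µM or beyond. After the inhibitor, add oligomycin, then an optimized amount of the uncoupler FCCP, then rotenone and antimycin A. Subtract that last reading from the FCCP reading, and express what remains as a fraction of the corresponding vehicle value. Take the smallest dose that leaves essentially nothing. We use the uncoupled rate because basal respiration can disappear sooner.

And if someone calls your dose too high to be specific? Give it to matched complex I knockouts for three days, with pyruvate and uridine. A specific dose leaves their growth alone.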